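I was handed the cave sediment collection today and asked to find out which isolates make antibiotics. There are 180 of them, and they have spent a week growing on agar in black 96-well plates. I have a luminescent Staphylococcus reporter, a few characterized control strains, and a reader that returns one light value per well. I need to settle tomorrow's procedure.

Most people would pour a seeded agar overlay. But hydrophobic antibiotics seem to spread poorly through agar, and survivors glowing at the wall could make me discard a strong producer. I'll add the reporter in 100 µL of broth instead, then read at 24 hours and again at 48. Mere dimming could be competition, so my hits must fall to background, no higher than the reporter-free blank mean plus four standard deviations. This has had little validation, so I'll check that it separates a known hydrophobic-antibiotic producer from my nonproducers.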